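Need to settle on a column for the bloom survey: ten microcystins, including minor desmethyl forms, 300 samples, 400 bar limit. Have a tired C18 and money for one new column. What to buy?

Buy a core-shell C18, 100 × 2.1 mm, with 2.6 or 2.7 µm particles, such as Kinetex C18 or Poroshell 120 EC-C18. It gives close to sub-2 µm efficiency within your pressure limit and tolerates bloom extracts better.

Assuming LC-MS/MS, start at 0.3 mL/min and 40 °C with water and acetonitrile, both containing 0.1% formic acid. Run 25 to 55% acetonitrile over 12 minutes, continue to 70% for the hydrophobic congeners, wash at 95%, and re-equilibrate for five minutes. Pressure should stay below about 300 bar. Inject 5 µL in no more than 50% methanol to keep the early RR peaks sharp.

The hard part is separating isomers such as [D-Asp3]MC-LR and [Dha7]MC-LR, which share a mass and major fragments. If reporting them separately is essential, buy the 150 mm length instead and flatten the gradient around them. If they still overlap, try methanol at a lower flow, or report their sum. Phenyl-hexyl is the better purchase only if you already know that a critical pair coelutes on a healthy C18.

Where MC-LR dominates, isomers lacking an Adda backbone methyl can also coelute with minor [D-Asp3]MC-LR on C18 and inflate results from m/z 135.1. Quantify it on the weaker but more selective 539.3 fragment and qualify on 375.2. Their usual abundance is uncertain, so compare 539.3 and 135.1 results in bloom extracts.

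Fit a guard cartridge, or at least an inline filter, and centrifuge every extract. Use the old column to rough out the gradient, then test the new one with standards and a real bloom extract before starting the 300.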